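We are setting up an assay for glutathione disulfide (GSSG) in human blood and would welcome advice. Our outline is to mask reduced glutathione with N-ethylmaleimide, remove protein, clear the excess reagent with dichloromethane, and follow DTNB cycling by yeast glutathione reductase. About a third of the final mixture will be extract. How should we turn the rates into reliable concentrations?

What stands out is that a third of your enzyme reaction will have been shaken with dichloromethane. Expect about half the normal rate, and potentially twofold underestimates against unextracted standards. That figure applies to neutralized standards and may differ for acidic blood extracts. Chloroform and ethyl acetate slow cycling further, but octanol barely slows it. Solvent carried in the water is the probable culprit, though unconfirmed, and octanol succeeds regardless. Precipitate with trichloroacetic acid, wash three times with five volumes of octanol, neutralize the bottom layer, and give your standards identical treatment.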